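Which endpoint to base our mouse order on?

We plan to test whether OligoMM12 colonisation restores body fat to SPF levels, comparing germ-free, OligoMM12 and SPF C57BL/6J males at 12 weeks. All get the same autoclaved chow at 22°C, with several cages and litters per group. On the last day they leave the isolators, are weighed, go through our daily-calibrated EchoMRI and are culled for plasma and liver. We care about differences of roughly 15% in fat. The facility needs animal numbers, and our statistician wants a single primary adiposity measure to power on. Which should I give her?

Your realistic choices are percentage fat, EchoMRI fat in grams and dissected fat pads, and what separates them is what else is inside the mouse when you measure it. Diet, temperature, sex and age are matched, so those won't decide it. Leaving the isolator shouldn't matter either, because a few hours of exposure to new microbes won't move fat stores by 15%. Cage and litter effects influence how many animals you need, but apply to every endpoint.

The caecum is the thing that does differ. Germ-free mice can carry several grams of watery, mucus-rich contents there, against roughly half a gram in SPF animals, with OligoMM12 usually in between. All of that goes onto the balance, so dividing fat by body weight makes germ-free mice look leaner and colonisation look like a partial rescue, even if their fat is identical.

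Using grams fixes the denominator, but the caecum goes into the scanner too. EchoMRI assigns signal to fat, lean and free water by proton relaxation behaviour, without knowing where it came from. A large bag of viscous digesta is not ordinary tissue, and daily calibration doesn't establish how it gets classified. If your mice have around 2.5 g of fat, your target difference is under 0.4 g, so misassigning a tenth of a large caecum could rival it. I can't say your instrument will do that, but any such error would track your treatment groups, and extra mice would not remove it.

Give her the summed weight of dissected epididymal, inguinal and retroperitoneal fat pads, in milligrams, without dividing by body weight. You are culling anyway, so it costs a few minutes per animal. Power on a 15% difference using pad-weight variability and your cage structure, and keep the scan as secondary. Have one person dissect to fixed landmarks, since the caecum will give away the group. I'm sure percentage fat is the wrong choice, and reasonably confident that pads are safer than scanned grams.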